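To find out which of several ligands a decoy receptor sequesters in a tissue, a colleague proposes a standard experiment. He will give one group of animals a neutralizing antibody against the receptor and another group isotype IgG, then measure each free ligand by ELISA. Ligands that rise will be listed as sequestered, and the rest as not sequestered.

The second list is the weak point, because it assumes that the antibody frees every ligand. On preloaded mouse FLT-1-Fc, the antibody AF471 lowers retained VEGF-A signal and leaves PlGF-2 signal where it was. It is unresolved whether that PlGF-2 is on the receptor or the plate, and whether the pattern extends to other reagents or native complexes. He should test his own antibody against each ligand.

1. Coat replicate wells with receptor-Fc or Fc alone, and block them identically.
2. Load with 2 ng/ml ligand for two hours at room temperature.
3. Holding ligand at that concentration, add antibody or isotype for six hours, at doses bracketing tissue exposure.
4. Wash, measure retained ligand within the linear range, and subtract the Fc-only signal.
5. If isotype wells show little receptor-dependent signal, repair the blocking or detection and repeat. Otherwise, see whether the tissue-level dose removes most of that signal.

This separates sticking from ligand that resists removal from the receptor, though it does not reveal how the antibody acts.

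He should also confirm that each ELISA sees only free ligand. Antibody at the expected sample concentration should leave the standards unchanged, and excess receptor should bring them to background. For FLT-1, that excess is 100 ng/ml.

For a well-displaced ligand, a rise in tissue supports sequestration, and a measurable but flat level suggests a small pool or rapid clearance. An undetectable level needs a more sensitive assay.

For a poorly displaced ligand, the first thing to try is knockdown or deletion, with protein loss confirmed because existing receptor can linger. Depleting FLT-1 raises free VEGF-A in mouse eyes, but it is not a proven way to uncover a PlGF pool. Measuring complexes is the alternative. He should keep any such ligand off the "not sequestered" list until he has done one or the other.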